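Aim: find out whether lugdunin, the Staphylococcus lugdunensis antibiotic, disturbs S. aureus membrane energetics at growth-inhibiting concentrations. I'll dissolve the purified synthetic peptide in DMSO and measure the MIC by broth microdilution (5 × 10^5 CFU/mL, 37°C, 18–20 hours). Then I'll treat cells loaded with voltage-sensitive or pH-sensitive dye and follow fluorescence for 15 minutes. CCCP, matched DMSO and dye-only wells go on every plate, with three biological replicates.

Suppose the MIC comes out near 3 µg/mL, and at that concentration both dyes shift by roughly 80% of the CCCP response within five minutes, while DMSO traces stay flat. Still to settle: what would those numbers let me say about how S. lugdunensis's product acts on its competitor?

Your comparison depends on 3 µg/mL meaning something similar in the two assays. Dye measurements usually use roughly 10^7 to 10^8 cells/mL, far above the MIC inoculum, so each cell receives less of a hydrophobic peptide. That would tend to understate the effect. Using buffer instead of broth could work the other way, by raising free peptide or leaving cells less able to restore their gradients. It would take a severalfold potency shift to separate this response from the inhibitory range, which seems unlikely with glucose-energised cells at a similar pH.

The CCCP reference also differs from your sample in more than its effect on the cells. CCCP can quench some dyes, and fluorescence is not linear in voltage or pH, so those errors will not cancel in the ratio. Dye-only wells would reveal interference from either compound only if you add that compound to them, which is easy to do. Still, for lugdunin to produce a wholly false result, roughly 4 µM peptide would have to mimic CCCP in two chemically different reporters. That is unlikely, particularly if the pH dye is inside the cells. This affects the precision of the 80% figure much more than the finding, and the flat DMSO traces deal with solvent and drift.

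With those results, you could say that lugdunin rapidly and substantially dissipates the membrane potential and disturbs the pH gradient of S. aureus at a growth-inhibiting concentration. The speed and dose support loss of proton motive force as a likely contributor to its antibacterial action, rather than a late consequence of cell death. Report the size as 80% of the CCCP fluorescence response, not 80% of the gradient lost. The data would not distinguish proton transport from broader leakage, which dye exclusion and liposome assays could address, or show that S. lugdunensis delivers this concentration during natural competition.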